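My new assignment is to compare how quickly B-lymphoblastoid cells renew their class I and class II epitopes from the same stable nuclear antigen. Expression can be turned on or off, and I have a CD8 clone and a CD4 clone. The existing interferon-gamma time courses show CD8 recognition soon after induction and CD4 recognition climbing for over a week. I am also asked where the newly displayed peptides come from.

The antigen is stable and nuclear, so class II draws slowly on a pool that takes days to build. That week-long climb could badly understate the speed of renewal. I should begin with cells already presenting steadily, remove their epitopes and watch them return.

Class II is considered resistant to the usual acid wash of one to three minutes, but a longer, cold treatment can abolish recognition of both classes and leave the cells alive. I therefore cannot use class II as an acid-resistant control.

1. I will wash the cells in PBS and gently suspend them in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
2. I will neutralise with excess complete medium and wash several times.
3. I will take one aliquot immediately and reculture the remainder beside unstripped cells, sampling both throughout the first day and for several more.
4. Each sample gets 1% paraformaldehyde for 10 minutes, 0.2 M glycine for 10 minutes and a wash. Otherwise, epitopes would return during the assay.
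5. I will start with 100,000 targets and 2,000 T cells per well and read interferon-gamma at 18 hours, titrating peptide to exclude saturation.
6. I will calculate (stripped − background)/(unstripped − background) at each time, taking background from antigen-negative cells.

If the first value is not near zero, I must adjust the exposure before interpreting anything. I will also check viability after stripping and reculture, and confirm that peptide-pulsed stripped cells stimulate each clone.

To find the source, I will turn expression off and strip either immediately or 48 hours later. Class I may rebound briefly after the early strip, probably from leftover messenger RNA and internal complexes, but should barely recover after the late one. Class II should still recover substantially if the protein persists.

This measures recognition rather than physical peptide removal, and only a handful of class II epitopes support it, so my own controls matter.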